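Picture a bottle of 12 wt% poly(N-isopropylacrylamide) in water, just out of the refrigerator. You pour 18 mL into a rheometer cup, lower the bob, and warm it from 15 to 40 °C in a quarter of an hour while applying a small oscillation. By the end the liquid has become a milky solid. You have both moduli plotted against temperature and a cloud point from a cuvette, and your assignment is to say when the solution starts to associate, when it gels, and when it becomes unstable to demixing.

Every point on that plot joins two measurements. The moduli come from the solution, while the temperature comes from a sensor in the hardware. Both take time to warm, so on a steady ramp:

reading − sample temperature ≈ heating rate × (sample lag time − sensor lag time).

Most of us remember only the sample's lag and predict a high reading. But imagine the sensor inside the bob, receiving its heat through the solution. If it runs 45 seconds behind at 2 °C/min, your transition appears 1.5 °C too low. This account is plausible rather than proven, and different labs get different outcomes, so check your fixture with a thermocouple in the solution. Rate trends from the cuvette cannot tell you the sign.

The first step matters most. Repeat the ramp at several rates spanning 0.2 to 2 °C/min, at 5 rad/s, and graph the G′ upturn against rate. The drift shows your error's direction. Work only on the plateau at slow rates.

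Second, begin each run with fresh material or a long cold hold, because associations linger.

Third, verify that the upturn stays in place from 1 to 30 rad/s.

Fourth, name it the pre-gel onset. Gelation may be a few degrees further on, with clouding later still.

Fifth, take isothermal frequency sweeps and find where tan δ is flat. That is the gel point. Calculate n = 2δ/π there, with δ in radians. On a ramp, find where G′/cos(nπ/2) meets G″/sin(nπ/2), since the raw crossover can be several degrees late.

Sixth, if gelation comes before clouding, plot [G″²/(G′T)]^(2/3) against 1/T, using kelvin. Fit just the final linear stretch between those two events, because cluster growth alters the earlier slope. The line hits zero at one over the spinodal temperature. Compare that estimate with the local dip in G″, which hurried heating can erase, and remember that scattering may give a somewhat different value.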